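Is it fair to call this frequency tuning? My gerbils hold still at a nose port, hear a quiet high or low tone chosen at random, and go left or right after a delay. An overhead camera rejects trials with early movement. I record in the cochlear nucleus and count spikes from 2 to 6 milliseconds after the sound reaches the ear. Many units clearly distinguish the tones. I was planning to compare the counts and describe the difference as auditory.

Yes, go ahead. The time to hesitate is when an animal could already be reacting to the instruction during your analysis window. It may then lean or twitch toward the instructed side by too little to trigger rejection, and the associated commands or feedback can pass for cue tuning. In that case, you would test whether residual motion predicts the instruction in each animal.

Your window closes 6 milliseconds after the sound arrives. That is enough time for input to reach the cochlear nucleus, but too little for a gerbil to identify the tone and begin a learned movement. Quiet tones should not evoke startle, and random selection means that posture beforehand cannot systematically anticipate the cue. A motion decoder is therefore unnecessary for this claim.

Compare high-tone and low-tone counts for each unit with a permutation test, correct for multiple comparisons, and give effect sizes by animal. Report the calibrated sound levels and the counting window along with the result. You can describe the difference as an auditory onset response.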